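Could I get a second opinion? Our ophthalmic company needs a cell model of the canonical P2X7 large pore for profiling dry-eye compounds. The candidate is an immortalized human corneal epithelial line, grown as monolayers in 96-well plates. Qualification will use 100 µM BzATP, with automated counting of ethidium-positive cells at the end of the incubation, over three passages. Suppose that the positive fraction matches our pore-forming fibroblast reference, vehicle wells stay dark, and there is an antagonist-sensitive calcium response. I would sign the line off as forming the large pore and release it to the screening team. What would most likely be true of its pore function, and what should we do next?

An antagonist-sensitive calcium response supports functional P2X7 channels, but channel opening does not establish normal permeability to large molecules. That claim rests on the ethidium count. Dark vehicle wells largely exclude spontaneous leakiness, and three passages address reproducibility, although a reproducible signal could still have the wrong origin.

What matters next is what happens during the incubation. Ethidium is a fairly small, singly charged dye, and cells trap it on their nucleic acids. Even slow entry therefore accumulates until a nucleus crosses the counting threshold. Fibroblasts that fill within minutes and epithelial cells that fill far more slowly can finish with identical positive fractions. An epithelial monolayer can also amplify the response, because stimulated cells release ATP, can open connexin or pannexin channels, and may pass dye to coupled neighbours. Vehicle wells would reveal none of this, since the agonist starts the process.

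There is a particular reason to take slow entry seriously in this tissue. Corneal epithelial cells can express truncated P2X7 alongside the full-length receptor, a combination that can preserve calcium signalling while weakening pore formation. The balance may depend on differentiation, so an immortalized monolayer cannot be assumed to behave like the reference.

The likeliest reading, held with moderate confidence, is that the line has working P2X7 channels but weak or noncanonical pore function, despite the matching count. Release should wait for one comparison with the fibroblasts at screening density, measuring the initial rate of fluorescence increase per cell with a larger dye such as YO-PRO-1, with and without a selective P2X7 antagonist and excluding lysed cells. Prompt, blockable uptake at a comparable rate would justify sign-off. Slow or absent uptake would mean keeping the fibroblasts for pore screening.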